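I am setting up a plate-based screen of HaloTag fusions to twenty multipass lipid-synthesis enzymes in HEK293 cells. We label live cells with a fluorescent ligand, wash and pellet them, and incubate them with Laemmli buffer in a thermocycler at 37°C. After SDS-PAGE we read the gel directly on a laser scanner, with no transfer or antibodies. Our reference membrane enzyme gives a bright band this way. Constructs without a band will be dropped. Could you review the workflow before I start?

The main change is to make a second plate that stays out of the thermocycler. Direct scanning removes transfer and antibody problems, but the proteins still meet warm SDS before electrophoresis. For a very hydrophobic enzyme, even 37°C can turn a faint band into an empty lane, most likely through aggregation. Your reference enzyme validates the temperature only for itself, and even total-protein staining would not reveal the loss.

1. Label and wash as planned, including untagged cells exposed to the same ligand. Reserve spare pellets.
2. Resuspend the cells and digest their DNA with DNase I ahead of the SDS, or the unheated wells will be too viscous to pipette evenly.
3. Dispense one volume of room-temperature 2× Laemmli buffer per volume of sample, bringing each well to 2% SDS and 5% β-mercaptoethanol.
4. Move half of each well to a second plate before warming anything. Incubate for about 45 minutes, with one plate at room temperature and one at 37°C. If throughput permits a single plate, make it the room-temperature one.
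5. Run equal loads from matching wells in adjacent lanes. Add a high-sensitivity scan, your equivalent of a long exposure.
6. Assign each enzyme the temperature that best shows a band absent from untagged cells.
7. Score sizes generously, since membrane proteins can appear about 20–25% smaller than calculated. For a double-sized band, take a separate aliquot to 80–85°C. Its disappearance with the monomer remaining points to a dimer.
8. Drop nothing on a warmed result alone. Mark it unconfirmed and rerun a reserve pellet at room temperature, because cooling may not reverse the loss. For remaining blanks, use immunofluorescence, alternative extraction, and construct and transcript checks.

Failure at 37°C is only sparsely documented, so I cannot predict how many enzymes, if any, will need the cooler treatment. The duplicate plate answers that for each one.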